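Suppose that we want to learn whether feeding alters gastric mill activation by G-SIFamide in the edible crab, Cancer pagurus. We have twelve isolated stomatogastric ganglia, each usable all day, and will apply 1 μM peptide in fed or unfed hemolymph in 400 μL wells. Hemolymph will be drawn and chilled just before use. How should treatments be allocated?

Deterioration of stored hemolymph is no concern, since every draw is fresh. Long-lived preparations, however, invite successive treatments, and living systems often answer a familiar stimulus less strongly. In zebrafish larvae kept in a kinase inhibitor, phosphorylation of the target can recover despite daily redosing, possibly through feedback, even while heart defects persist.

Here, whichever hemolymph came second could look falsely weak. In the related Cancer borealis, one such application suppresses gastric mill activation for hours, for unknown reasons, while the peptide still accelerates the pyloric rhythm. In the edible crab this remains a suspicion.

Randomize six ganglia to each hemolymph, give each a single 15-minute application, and compare between ganglia. Start by scoring inferior cardiac neuron bursts of at least one second, confirming that they mark the rhythm in this species. Adopt a crossover only if a pilot shows that repeating the strongest treatment after washing reproduces the gastric mill response itself.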